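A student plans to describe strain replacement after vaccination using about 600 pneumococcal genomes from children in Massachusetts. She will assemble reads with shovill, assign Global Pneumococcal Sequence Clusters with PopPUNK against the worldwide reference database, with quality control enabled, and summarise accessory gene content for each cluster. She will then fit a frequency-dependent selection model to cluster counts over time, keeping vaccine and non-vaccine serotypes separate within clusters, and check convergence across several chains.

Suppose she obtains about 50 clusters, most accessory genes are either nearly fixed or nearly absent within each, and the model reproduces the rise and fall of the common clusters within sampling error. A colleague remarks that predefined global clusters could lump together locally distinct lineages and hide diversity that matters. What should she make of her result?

Your colleague's concern turns on what the clustering discards. The model treats members of each cluster-serotype combination as interchangeable, so lumping would matter if a common cluster contained sizeable sublineages with different accessory genes and different fates. That would leave many genes at intermediate frequency within the cluster. You find most nearly fixed or absent, and you already separate vaccine from non-vaccine serotypes, the division most likely to matter. PopPUNK also uses both core and accessory distances, and about 50 clusters is plausible for this sample. Hidden variation is probably too small to alter your account.

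The processing steps could leave their own marks. Assembly can fragment repetitive genes, making them look absent, while quality control can remove mixed or unusually divergent samples. To distort replacement, these losses would have to be substantial and concentrated in particular lineages or years. Nothing here suggests that, and a glance at the exclusions would show it.

I would take the result as it stands: global clusters are suitable units for this population, and frequency-dependent selection with vaccination adequately describes the common clusters' trajectories. Report the within-cluster gene frequencies as your answer to the colleague. The fit doesn't prove that mechanism unique or say much about rare clusters, but you have no reason to recluster.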